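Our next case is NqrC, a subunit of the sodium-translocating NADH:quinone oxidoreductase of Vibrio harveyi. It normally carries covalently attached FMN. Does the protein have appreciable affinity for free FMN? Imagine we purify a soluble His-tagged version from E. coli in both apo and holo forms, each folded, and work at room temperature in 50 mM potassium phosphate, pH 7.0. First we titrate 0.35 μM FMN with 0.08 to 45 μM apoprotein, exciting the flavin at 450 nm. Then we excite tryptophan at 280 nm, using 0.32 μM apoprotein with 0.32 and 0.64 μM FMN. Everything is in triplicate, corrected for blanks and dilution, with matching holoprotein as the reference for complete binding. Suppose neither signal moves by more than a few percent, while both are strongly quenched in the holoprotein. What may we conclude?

Let's first work out what binding would look like. At 45 μM apoprotein and 0.35 μM FMN, protein is in large excess, so the bound fraction is 45/(45 + Kd), with Kd in micromolar. A Kd of 45 μM would give half the holoprotein's quenching, and even 400 μM would give a tenth. We see only a few percent at most.

Our reference differs from the proposed complex by a covalent bond, though. Could that bond cause the quenching, leaving noncovalent binding invisible? In NqrC, FMN is attached to a threonine through its phosphate, at the far end of the ribityl chain and electronically separate from the fluorescent ring. Flavin quenching therefore comes from the ring's surroundings, while tryptophan quenching by energy transfer depends on having flavin nearby. FMN in the same pocket should produce both without the bond. To hide substantial binding, it would have to lose nearly all its quenching. Even a complex quenched only half as strongly would merely halve our limit on Kd.

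The buffer is another difference that need not cancel, since 50 mM phosphate could compete with free FMN's phosphate but cannot displace a tethered group. That might weaken apparent binding somewhat. However, hiding a Kd of a few micromolar would take a shift of several hundredfold, which is unlikely when phosphate cannot replace the ring's contacts.

We may conclude that folded apo-NqrC has no appreciable affinity for free FMN under these conditions. Taking about 5% occupancy as our detection limit gives a Kd of roughly 1 mM or higher. That limit comes from the flavin titration, while the dilute tryptophan experiment independently excludes only tight binding, below roughly 10 μM. This fits a protein that needs covalent attachment to retain its flavin.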